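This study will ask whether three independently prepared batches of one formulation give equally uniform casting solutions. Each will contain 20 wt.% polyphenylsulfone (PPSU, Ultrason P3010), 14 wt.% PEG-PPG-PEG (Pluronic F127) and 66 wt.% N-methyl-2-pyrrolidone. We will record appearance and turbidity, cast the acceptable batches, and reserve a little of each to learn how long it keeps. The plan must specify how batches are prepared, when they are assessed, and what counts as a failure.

Batches will be judged only after chilling and returning to room temperature. This formulation demixes on heating and is two-phase from room temperature to about 200 °C. Assessing it straight after hot preparation would reject usable material, and further heating would not rescue it.

1. We will dissolve the polymers at 120 °C for 5 hours, stirring at 800 rpm.
2. We will degas at 60 °C for 12 hours and cool to room temperature. This completes all heating. Strong turbidity is expected here and will be recorded as the baseline.
3. We will fill two sealed vials from each batch, leaving one on the bench as a reference.
4. The other vial and the sealed main flask will be chilled to about −16 °C. Overnight is our first estimate of the time needed.
5. Both will return to 20–25 °C without heating, staying closed to exclude condensation. Remaining haze will prompt a longer chill.
6. We will confirm clarity, record turbidity for the comparison between batches, and cast promptly at room temperature, because the clear state may not last. Nobody will warm the solution to thin it or release bubbles.
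7. We will follow turbidity in both vials for several days.

If only the chilled vial clears, the time before any haze returns will set the storage limit. Clearing in both will mean that resting is sufficient. If neither clears, we will check for water or try about 7 wt.% additive, which gives a single phase at this PPSU content without chilling.

Clarity will be reported as evidence that a solution is castable, since chilling is not known to improve the finished membrane. A batch will be counted as failed only if it remains cloudy after the longer chill and an unheated return to room temperature.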